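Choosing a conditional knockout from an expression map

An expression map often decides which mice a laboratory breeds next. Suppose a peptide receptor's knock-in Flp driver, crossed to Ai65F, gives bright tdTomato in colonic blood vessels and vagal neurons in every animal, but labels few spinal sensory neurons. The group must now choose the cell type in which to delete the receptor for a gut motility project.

Before ordering an endothelial knockout, image colon from Ai65F mice lacking Flp, matching reporter copies, staining and exposure. Ai65F alone can reproducibly label gut, bladder and tracheal vessels, so these vessels are probably background. Evidence for this pattern is limited, and your controls should decide. If they share the label, pursue vessels only with independent support, such as in situ hybridization.

Keep spinal neurons as candidates until you have assayed unlabeled ones for the transcript. A cross that reports well in one ganglion can miss most expressing cells in another.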